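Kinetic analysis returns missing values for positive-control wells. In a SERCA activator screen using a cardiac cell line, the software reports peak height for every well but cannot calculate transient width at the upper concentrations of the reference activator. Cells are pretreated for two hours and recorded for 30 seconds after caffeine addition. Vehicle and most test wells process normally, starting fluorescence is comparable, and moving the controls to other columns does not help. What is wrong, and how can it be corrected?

The recording probably ends before the positive-control transients have decayed far enough. Peak height needs only a maximum, whereas width requires the signal to fall back through a threshold, often 50% of the amplitude. This is especially likely if your reference is CDN1163, which at high doses can stretch half-decay in HL-1 cells from a few seconds to longer than your whole recording. Overlay control and vehicle traces and check whether the failed wells are still above the threshold at 30 seconds.

If so, record a pilot for 120 to 180 seconds, then set one duration for all wells that covers the slowest recovery. Keep 5 to 10 seconds of baseline and sample the tail less often to limit bleaching. If the traces already cross the threshold, check that the analysis window covers the whole recording and that secondary peaks aren't confusing detection.

A signal that stays high even in the longer recording suggests calcium overload or impaired extrusion. Check viability and lower the reference concentration to one that raises the peak but still allows recovery.

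For existing plates, report the missing widths as greater than the observable duration, since entering zero or dropping them biases the results. The fraction of peak remaining at 30 seconds is a useful substitute.

Use peak ΔF/F0 as the main measure of SR loading. Score it against vehicle, since slow clearance may inflate the reference's peak. During sustained caffeine exposure, decay mostly reflects sodium-calcium exchange, so a wider transient or larger area does not by itself show stronger SERCA activation. Measure half-decay in every well as an off-target check, though slowing alone doesn't prove that the exchanger is inhibited.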